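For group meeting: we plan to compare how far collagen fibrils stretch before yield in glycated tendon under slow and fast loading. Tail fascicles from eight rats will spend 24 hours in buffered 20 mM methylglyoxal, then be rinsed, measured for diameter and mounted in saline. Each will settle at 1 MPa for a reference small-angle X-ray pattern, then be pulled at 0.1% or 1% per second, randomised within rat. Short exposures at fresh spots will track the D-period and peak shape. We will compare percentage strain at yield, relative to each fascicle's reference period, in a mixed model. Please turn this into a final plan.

Our reference pattern is taken under load, so the 1 MPa that straightens the crimp will also stretch the fibrils slightly. With a modulus of several hundred megapascals or more, that should amount to a few tenths of a percent at most. Both groups settle before their rates diverge, so the offset is shared and is unlikely to create a difference.

Methylglyoxal modifies side-chain charge as well as forming crosslinks, and may alter hydration and the resting period. Saline can swell fascicles too. Those effects would matter if we were attributing a change to crosslinking, but we are comparing rates in identically treated tissue, each fascicle against its own reference. Randomising within rat also protects us from differences in how readily each animal's collagen glycates.

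The beam can damage collagen, and slow pulls could accumulate more exposures. Short exposures at fresh spots keep the local dose low, however, and the variation from moving along the fascicle should mostly add scatter. At the fast rate, a tenth of a second spans only 0.1% applied strain, with less in the fibrils, so blurring seems unlikely to obscure yield. Grip slippage would inflate the apparent tissue strain, but the D-period reads fibril extension directly. Finally, fibrils may yield unevenly, making their mean period less representative, and we are already following peak shape, which should reveal that.

We can go ahead as designed. We will treat fascicles from eight rats in buffered 20 mM methylglyoxal for 24 hours, rinse them, measure their diameters and mount them in saline. After recording the settled reference at 1 MPa, we will pull at the randomly assigned 0.1% or 1% per second, tracking period and peak shape at fresh spots. Percentage D-period change at yield then goes into the mixed model, with rate as a fixed effect and rat as a random effect.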